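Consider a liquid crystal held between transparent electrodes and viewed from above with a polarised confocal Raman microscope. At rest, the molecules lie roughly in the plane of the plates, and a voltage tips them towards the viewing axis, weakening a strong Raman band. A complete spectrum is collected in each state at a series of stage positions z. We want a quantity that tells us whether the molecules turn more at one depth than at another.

Most people would first divide the band's field-off intensity by its field-on intensity, expecting instrumental factors to cancel. To see what does cancel, write the intensity as

S(z,V) = a × G(z,V) × F(z,V),

where a is the band strength, F describes orientation, and G describes how well the focal volume is illuminated and collected. The simple ratio is then

S_off/S_on = (G_off/G_on) × (F_off/F_on).

Turning the molecules changes the refractive index, displacing and distorting the focus by an amount that depends on depth. Thus G_off/G_on varies with z, and it can create most of a trend that anchoring appears to explain.

A polarisation-insensitive band from the same molecules shares G but has no orientation term, so N = b × G, with b constant. Dividing within each spectrum removes G:

R = (S_off/N_off)/(S_on/N_on) = F_off/F_on.

Each assumption gives a practical step. First, N must ignore orientation. In 5CB, take N at 625 cm⁻¹ and S near 1605 cm⁻¹, and rotate the polarisation on a uniformly aligned, untwisted cell to verify that only S oscillates.

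Second, F is averaged over the focal volume, so keep that small with a thin coverslip and a narrow pinhole. Division cannot undo blur, and a thin anchored layer may still be missed.

Third, z needs an origin. A polarisation-insensitive marker in the alignment layer peaks at the interface, and its intensity change on switching exposes a focus change. It occupies a different volume, so it cannot replace N.

Fourth, record S and N in both states at every depth, polarised along the rubbing direction, and calculate R. For independent errors, its fractional uncertainty is the square root of the sum of the four squared fractional errors. Only differences beyond that uncertainty support unequal reorientation.

Finally, examine the end states. Field-off S/N reports initial ordering, and field-on spectra at 0° and 90° should coincide if the molecules point along the viewing axis. Without N, the two factors cannot be separated.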